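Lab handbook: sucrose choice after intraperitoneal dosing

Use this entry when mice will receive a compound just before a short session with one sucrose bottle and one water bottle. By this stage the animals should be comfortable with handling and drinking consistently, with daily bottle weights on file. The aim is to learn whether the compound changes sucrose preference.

1. Log each fluid for three or four uninjected sessions, subtracting empty-cage drip, to define normal intake.
2. Inject vehicle before every session, daily until dosing, allowing about two weeks. Unfamiliar injections can lower preference by increasing water drinking despite handling, and alternate-day practice may leave this intact.
3. Decide readiness from water on injected days, because sucrose barely responds. Our unvalidated rule requires three straight sessions of normal water intake and preference.
4. Use those sessions as baseline and retain vehicle controls, so that every comparison includes the injection.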